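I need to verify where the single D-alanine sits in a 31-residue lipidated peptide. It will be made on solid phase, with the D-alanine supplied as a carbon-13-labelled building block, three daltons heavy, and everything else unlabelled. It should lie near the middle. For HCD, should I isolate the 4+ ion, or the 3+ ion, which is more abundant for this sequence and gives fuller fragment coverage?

Picking conditions for their coverage can mislead when two forms differ only in how strongly they yield the same signals, because coverage doesn't guarantee contrast. Ordinary D-residue mapping is such a case. In a peptide of this type, central sites show up as intensity gains in doubly charged y ions from 4+, while 3+ misses them, for reasons unknown.

That failure needs the position to be read from intensities, however, and your D-alanine has its own mass. Every fragment containing it will be three daltons heavier, whichever precursor it comes from.

Use 3+, since signal and coverage are what this job requires. Set the isolation for the labelled mass, assign the b and y ions as usual, and find the alanine at which each series picks up the extra three daltons.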